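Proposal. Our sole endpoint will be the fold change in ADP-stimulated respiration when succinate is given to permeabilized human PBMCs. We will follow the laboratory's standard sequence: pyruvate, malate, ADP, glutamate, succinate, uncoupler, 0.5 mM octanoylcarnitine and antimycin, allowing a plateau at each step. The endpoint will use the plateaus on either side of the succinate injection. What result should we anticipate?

Review. Cell counting errors, the usual complaint, cancel in a ratio taken within one chamber. The sequence does keep adding fuels, and if one of them inhibits, rates measured after it come out too low. Octanoylcarnitine can do this to uncoupled PBMCs, by an unknown mechanism, which is why electron transfer capacity is measured without it. Your traces may well show that dip. It can affect only later readings, however, and both of your plateaus come earlier.

Expect a ratio above one, since succinate opens a second route for electrons through complex II. Run the standard sequence unchanged, octanoylcarnitine included, and divide the steady ADP-stimulated rate after succinate by the steady rate just before it.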